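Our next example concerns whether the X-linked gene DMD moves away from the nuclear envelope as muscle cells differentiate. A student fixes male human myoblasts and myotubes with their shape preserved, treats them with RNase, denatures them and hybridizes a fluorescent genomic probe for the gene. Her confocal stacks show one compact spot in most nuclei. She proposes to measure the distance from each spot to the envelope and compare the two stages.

These spots form when the probe pairs with denatured chromosomal DNA, and each nucleus has one because it carries one X chromosome. Had she detected RNA, we would need proof that spot and gene coincide, since transcripts can gather into a tidy focus far from their source. But she digested the RNA and opened the DNA, so she is looking at the locus itself. Her plan is sound. She should measure from each spot's centre to the nearest point on the envelope, in three dimensions, and compare the distributions.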